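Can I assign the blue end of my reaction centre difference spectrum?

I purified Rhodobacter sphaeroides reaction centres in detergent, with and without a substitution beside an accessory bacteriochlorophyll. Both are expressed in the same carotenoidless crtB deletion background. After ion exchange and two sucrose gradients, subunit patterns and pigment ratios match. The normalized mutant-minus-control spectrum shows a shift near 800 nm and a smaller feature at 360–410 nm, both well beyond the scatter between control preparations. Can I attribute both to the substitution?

Dismissing the 360–410 nm feature as stray carotenoid would throw away a usable part of your result. That suspicion is reasonable for complexes isolated from cells that make carotenoids. Loose pigment can follow them through two gradients in different amounts and create an apparent mutation effect at 350–520 nm. In that situation, you would give both samples another mild gradient and trust only the features that stayed the same.

Your strains both lack crtB, which encodes phytoene synthase, so neither makes any carotenoid to carry over. An additional spin to remove it would only cost time and protein.

Go ahead with your existing subtraction. Bacteriochlorophyll and bacteriopheophytin have Soret absorption in that blue region, so a change there can reasonably accompany the shift near 800 nm, where the accessory bacteriochlorophylls absorb. Since composition matches and both features exceed preparation scatter, report both as effects of the substitution. Show the control variation alongside the difference and state your normalization. The Soret bands overlap heavily, so rely on the near-infrared feature when identifying the affected pigment.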